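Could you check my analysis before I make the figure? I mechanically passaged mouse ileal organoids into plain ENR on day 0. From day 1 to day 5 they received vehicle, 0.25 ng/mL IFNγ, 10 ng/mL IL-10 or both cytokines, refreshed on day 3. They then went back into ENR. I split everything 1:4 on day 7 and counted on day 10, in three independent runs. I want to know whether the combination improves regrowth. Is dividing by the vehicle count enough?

Yes, that ratio suits your experiment. It becomes misleading when cytokines go onto fragments straight after disruption, because IFNγ then lowers establishment and IL-10 raises it, and either change carries into later counts. Your treatment began on day 1, far beyond the 90 minutes of recovery needed at this IFNγ dose. The cytokines were also gone before the second split, and your four-day exposure stopped short of the five days associated with stem cell loss.

Average the day 10 counts for each condition within each run. Divide each average by that run's vehicle average to obtain relative growth. Since every well was split 1:4, you need no adjustment for dilution. Plot all three runs as individual points, and treat the run as the unit of replication in your statistics.

Then compare the combination with each cytokine alone. The IL-10 comparison is especially useful, because it tells you whether IFNγ contributes anything further. If the combination is consistently higher, report improved regrowth after passage. Your schedule needs no changes or extra arms.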